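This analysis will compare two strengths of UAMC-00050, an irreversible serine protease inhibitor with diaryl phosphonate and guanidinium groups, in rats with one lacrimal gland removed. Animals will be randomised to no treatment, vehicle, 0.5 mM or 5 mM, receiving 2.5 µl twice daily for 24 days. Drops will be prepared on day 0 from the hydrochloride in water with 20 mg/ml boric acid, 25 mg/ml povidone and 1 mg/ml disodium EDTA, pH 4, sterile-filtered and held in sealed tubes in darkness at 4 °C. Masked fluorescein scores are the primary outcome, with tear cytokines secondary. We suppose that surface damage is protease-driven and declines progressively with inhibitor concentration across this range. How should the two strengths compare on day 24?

Let's start with whether the inhibitor survives 24 days in the tube. A diaryl phosphonate can hydrolyse, losing a phenol and becoming an essentially inactive monoester. That reaction is favoured by hydroxide and other nucleophiles, and we are at pH 4 and 4 °C. Boric acid is almost entirely un-ionised there, povidone has no reactive amines, and its trace peroxides have no obvious easy target. Darkness and sealing deal with light and evaporation. Modest first-order loss would also preserve the tenfold ratio, so we would need nearly complete decay to erase the comparison, which is unlikely under these conditions.

Could the compound leave solution instead? The guanidinium stays protonated, which helps solubility, and povidone tends to keep aromatic compounds dispersed through reversible binding. EDTA, at about 2.7 mM, could pair with the cation, but we have no particular reason to expect it to precipitate most of the high dose. Boric acid at 20 mg/ml remains below its cold solubility. Adsorption to the filter or tube should be small at these concentrations and would cost the weaker drop proportionally more, widening the contrast.

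Then we ask what the vehicle does to the eye. The boric acid makes it roughly isotonic, and 5 mM hydrochloride adds only about 10 mOsm per litre. The acidity may sting, especially in a tear-deficient eye, but the drop is small and weakly buffered. Povidone lubricates, and EDTA may affect permeability and metalloproteases. Both strengths share those effects, and the vehicle group measures them.

Given the assumed concentration response, we should expect 5 mM to give lower fluorescein scores than 0.5 mM on day 24, with 0.5 mM lying between the high dose and vehicle. Tear inflammatory cytokines should broadly follow, with more scatter. The benefit need not be tenfold, but the formulation gives us no good reason to expect a tie or reversal.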